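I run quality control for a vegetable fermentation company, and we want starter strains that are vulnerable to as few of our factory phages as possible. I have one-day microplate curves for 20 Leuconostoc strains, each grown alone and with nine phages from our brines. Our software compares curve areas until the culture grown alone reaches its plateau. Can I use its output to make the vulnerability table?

Reset the integration limits to 0–24 hours after infection first. Some phages lyse their hosts only after the control plateaus, so your current setting could pass a vulnerable starter as resistant. Divide each infected area by the matching uninfected area, and flag values below 0.8 if that is beyond your control scatter. In a second table, give speed as the time the accumulating ratio first dips under 0.8. The evidence for late lysis comes from Pseudomonas jumbo phages, so check whether it occurs in your starters by plotting pairs whose verdict changes.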